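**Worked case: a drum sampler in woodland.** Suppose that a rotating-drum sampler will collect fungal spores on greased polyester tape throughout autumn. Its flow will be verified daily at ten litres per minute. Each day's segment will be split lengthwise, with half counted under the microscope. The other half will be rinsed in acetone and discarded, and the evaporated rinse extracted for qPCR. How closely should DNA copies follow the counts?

Drifting airflow is the customary concern, but it is checked daily and would affect both halves alike.

The halves differ in another respect: one is examined where it lies, while the other must leave its support before being measured. Each operation between capture and assay is a chance to lose the target or carry along something that interferes, and the final number doesn't reveal whether either happened. Here only the DNA half undergoes rinsing, drying and transfer. Copies may therefore fall far short of the counts, and an investigator might wrongly blame the primers or decide that the visible spores are empty.

On adhesive PCR film, acetone or ethanol release followed by extraction of the residue can eliminate amplification altogether. No cause has been identified, so the outcome for grease cannot be deduced, although a severe shortfall should be suspected. What works for film is beating it directly, which recovers about as much DNA as pipetted spores so long as the coating remains intact.

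Before autumn, dry tenfold loads of 100 to 100,000 spores onto the greased tape and onto Microseal 'B'. Rinse one set of tapes as planned. Beat the remaining pieces, loosely folded, in 800 µL of lysis buffer at 4.5 m/s, for two sets of three 45-second cycles with cooling after each. Inspect for shed coating, and compare yields with identical aliquots extracted alone. Choose a surface and procedure whose relative recovery is close to one.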